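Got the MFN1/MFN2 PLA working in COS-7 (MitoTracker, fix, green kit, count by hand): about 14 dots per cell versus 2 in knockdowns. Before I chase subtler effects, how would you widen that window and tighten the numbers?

First try leaving out the MitoTracker. Red CM-H2XRos at 500 nM can lower counts with the green kit, so you may be losing real dots. Other dyes and lower doses are less certain, so compare loaded and dye-free coverslips of control and knockdown cells with identical imaging. If the dye costs you dots, count without it and stain parallel coverslips for localisation and mitochondrial content.

A sevenfold window is already good, so beyond that I'd put most of the effort into precision. Some of those two remaining dots probably reflect residual protein. Run each primary alone and blot the knockdown: if the single antibody controls are near zero and protein remains, you may have little true background to remove.

For the window, run one small grid with each primary at half, the same and twice its current concentration, overnight at 4°C, on control and knockdown cells. Choose the pair that raises the specific count most while keeping the knockdown low. Around 30 to 50 well separated dots per cell would be comfortable in COS-7. If counts won't rise, compare 10 and 15 minutes of fixation and 0.1 and 0.2% Triton, since epitope access may be limiting. Longer amplification mostly makes dots bigger, so extend it only if they are faint.

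If you are counting single planes, switch to whole cell stacks at about 0.3 µm steps, which recovers dots for free. Then automate the counting in Fiji or CellProfiler, checking it against about 20 hand counted cells and locking the settings before unblinding. Report dots both per cell and per mitochondrial area, because COS-7 cells vary greatly in size, using mean area from the parallel coverslips if needed. If a treatment affects membrane potential, measure that area with a TOM20 stain. A third species TOM20 antibody also lets you count within a slightly dilated mitochondrial mask to exclude stray background, once you've checked that it doesn't cost dots either.

At 14 dots, counting noise alone is about 27% per cell, but it averages out over 50 to 100 cells. Variation between runs will then dominate, so process all conditions together with one master mix, keep confluence and incubation times fixed, and include control and knockdown every time. Treat each independent experiment as one replicate and analyse them as matched sets.

Before the real experiment, try a partial knockdown that removes roughly a third of the protein, in three or four runs. That will show whether you can resolve a modest change and how many repeats you need.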